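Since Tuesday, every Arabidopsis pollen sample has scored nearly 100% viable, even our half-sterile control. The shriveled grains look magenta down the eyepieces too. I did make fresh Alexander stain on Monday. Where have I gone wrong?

Monday's stain is almost certainly the problem. Aborted grains should show green walls, so my first suspect is too little malachite green, from omission, a dilution slip or a faded stock. Next is too much acid fuchsin, or basic fuchsin picked up by mistake. Third is the wrong amount of acetic acid, which shifts the balance between the dyes.

Check the labels and your notes, then remake it with fresh dye stocks. For 100 mL of the phenol-free version, mix 10 mL of 95% ethanol, 1 mL of 1% malachite green in 95% ethanol, 54.5 mL water, 25 mL glycerol, 5 mL of 1% aqueous acid fuchsin, 0.5 mL of 1% aqueous orange G and 4 mL glacial acetic acid. Store it in the dark.

Stain your half-sterile control with the remake and Monday's batch side by side. You want roughly half the grains green. If adding a little malachite green rescues an aliquot of Monday's, that points to the dye balance. If both batches stay magenta, cut back any heating and the staining time, and borrow a working batch to test your dye powders.

Discard the scores since Tuesday, though you can provisionally rescore saved images as plump versus shriveled. From now on, test each new batch on that control before the old bottle runs out.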